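Golgi-Cox staining, I read, keeps slabs of brain in metal salts for weeks to reveal their neurons. Thawed, unfixed human tissue digests itself in a warm jar, probably before the stain gets in, and so looks poorer in neurons than it was.

The precursor of urokinase, a clot-dissolving enzyme, gains activity in the refrigerator, probably because urokinase itself cuts it. That activity then gets credited to the uncut protein. In both cases, something acquired while waiting passes for an original property.

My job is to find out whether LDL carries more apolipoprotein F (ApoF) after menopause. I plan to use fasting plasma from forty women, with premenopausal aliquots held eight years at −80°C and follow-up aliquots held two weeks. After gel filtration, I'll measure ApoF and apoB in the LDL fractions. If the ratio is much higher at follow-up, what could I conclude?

My two sets differ in time spent in the tube, and mixtures drift further from their starting state the longer they sit. The baselines are my decayed slabs. ApoF slowly comes off LDL at −80°C, leaving very little after years, so I'd see a rise even if menopause did nothing.

Cold helps the brain tissue, and an inhibitor should help the enzyme, but my change has already taken place. What rescues me is particular to ApoF: the released protein elutes at about 96 kDa, while the 470 kDa HDL-associated pool appears to stay put.

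I'll assay from before LDL until past albumin, add the LDL and 96 kDa peaks, and divide by apoB in the whole LDL peak, both in moles. Since I can't match storage times and exact recovery is unproven, any rise over those reconstructed baselines will be provisional.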